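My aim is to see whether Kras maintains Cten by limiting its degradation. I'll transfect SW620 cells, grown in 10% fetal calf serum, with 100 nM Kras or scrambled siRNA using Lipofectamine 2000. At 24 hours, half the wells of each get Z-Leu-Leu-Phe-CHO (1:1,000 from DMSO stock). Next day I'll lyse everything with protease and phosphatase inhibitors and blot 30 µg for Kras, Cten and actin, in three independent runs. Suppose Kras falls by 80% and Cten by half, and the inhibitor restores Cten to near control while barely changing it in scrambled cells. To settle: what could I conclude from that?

I first wonder about the DMSO, since only inhibitor wells appear to receive it. At 0.1%, it would have to double Cten specifically in Kras-depleted cells while sparing scrambled cells. That is implausible, so although I would match the vehicle, it doesn't change my reading.

Could Kras instead drive Cten synthesis, with the inhibitor merely compensating? If degradation were unchanged, blocking it should raise Cten by a broadly similar factor in both groups. A doubling after knockdown against almost no change in controls favours faster degradation. My Kras blot will also show whether knockdown holds with the inhibitor present.

I also ask which protease is responsible. This peptide aldehyde inhibits the proteasome's chymotrypsin-like activity but can affect calpains and cathepsins too. That qualifies the route more than the evidence for degradation.

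I would conclude that the result supports Kras maintaining Cten in SW620 cells at least partly by limiting its degradation, most likely by the proteasome. It doesn't show a direct interaction or exclude an additional effect on transcription. To confirm it, I would look for a shorter Cten half-life after knockdown in a cycloheximide chase, and for the same rescue with epoxomicin.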